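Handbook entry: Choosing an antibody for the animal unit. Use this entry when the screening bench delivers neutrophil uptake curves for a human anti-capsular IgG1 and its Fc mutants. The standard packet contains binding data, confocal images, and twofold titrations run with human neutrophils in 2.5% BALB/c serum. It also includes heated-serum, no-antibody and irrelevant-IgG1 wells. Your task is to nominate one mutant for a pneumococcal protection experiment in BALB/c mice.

A screen run only in human serum can overstate a mutant's advantage in mice, because the parent may be more active with mouse complement. This packet already uses the recipient strain's serum, so read the curves as they stand.

1. Confirm equal binding and internalized bacteria, so that differences in signal reflect Fc-driven uptake.
2. Check that the no-antibody and irrelevant-IgG1 wells are low and that heating removes the enhanced uptake. This ties the effect to specific antibody and complement.
3. Divide the parent concentration by the mutant concentration giving equal mean fluorescence. Report a lower bound if the parent never reaches that level, since the true ratio is then unknown.
4. Nominate the mutant with the largest reproducible advantage. No discount for serum species is needed.
5. Request parent groups at the mutant's dose and about three times higher, because uptake curves are not validated predictors of protective dose.
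6. Request bacteremia and survival, analyzed by sex, because early lung counts can miss differences and protection may be weaker in males.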